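Skimming output from SKA2, I'd take few differences between bacterial isolates to mean close kinship. But the program discards short sequences seen fewer than five times as errors. With shallow sequencing, plenty of real ones are that scarce, so true differences vanish.

My other reading was on proteins crosslinked to radioactive RNA. The band at the expected size can be blank while a minor, slower form carries the label, for reasons unknown. Anyone scoring only the expected position misses the binding. In both cases, a criterion suited to the usual signal erases a faint or odd one.

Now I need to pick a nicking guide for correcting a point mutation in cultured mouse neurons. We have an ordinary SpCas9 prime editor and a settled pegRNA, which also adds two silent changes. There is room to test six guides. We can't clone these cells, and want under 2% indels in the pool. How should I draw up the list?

Listing means defining an eligible site, and if I define it by the strongest examples, weaker ones never get their chance. NGG alone would be my five-count cutoff, or my expected band. Guides that nick mostly after editing (PE3b) must overlap the edit, so there are few to start with. I could wrongly find none, and settle for guides that also nick unedited DNA and cause more indels.

NAG, though weakly recognised, can support a useful nick, and including it roughly doubles the candidates. I'll scan the edited sequence opposite the pegRNA protospacer for both PAMs, with no minimum nick distance. PE3b guides get the first slots, and NGG guides 40–100 bases away get the rest. Unlike SKA2's discarded sequences, these can't be rescued by computing alone, since support for NAG is slim. Each must beat pegRNA alone in replicate sequencing and stay under 2% indels.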